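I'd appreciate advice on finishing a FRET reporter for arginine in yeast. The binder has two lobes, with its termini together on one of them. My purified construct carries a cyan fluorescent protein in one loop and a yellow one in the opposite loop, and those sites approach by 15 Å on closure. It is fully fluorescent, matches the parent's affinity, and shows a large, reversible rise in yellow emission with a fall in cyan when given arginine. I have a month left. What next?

Carry on with this construct. When an architecture is still untested, terminal fusions with circular permutants are a sensible first screen, because sites chosen for their movement may not tolerate two whole proteins. Yours demonstrably do: binding is preserved, and the opposing, reversible peak changes are the signature you would be screening for. Rebuilding would waste your month. Confirm the response by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone), titrate arginine alone and with likely competitors such as lysine and ornithine, and then calibrate in yeast.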